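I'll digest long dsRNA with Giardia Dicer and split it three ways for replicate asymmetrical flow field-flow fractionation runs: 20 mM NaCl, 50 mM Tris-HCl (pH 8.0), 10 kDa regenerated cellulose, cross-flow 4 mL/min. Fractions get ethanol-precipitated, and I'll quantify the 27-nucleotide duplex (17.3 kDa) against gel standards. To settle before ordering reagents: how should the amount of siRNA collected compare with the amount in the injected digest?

Recovery depends first on whether the membrane retains the duplex throughout focusing and elution. At 17.3 kDa, the siRNA is less than twice the nominal cut-off, and a cross-flow of 4 mL/min holds it close to the membrane, so passage through the pores deserves consideration. Cut-offs are not sharp, and a rod could in principle enter a pore end-on.

For this to remove most of the sample, however, the duplex would have to pass quite readily. A 27-base-pair A-form helix is stiff, roughly 7 to 8 nm long and 2.5 nm wide, with a hydrodynamic radius of roughly 2 nm or slightly more. It therefore behaves as a larger object than a 10 kDa globular protein. It is also strongly anionic, while regenerated cellulose carries a modest negative charge at pH 8. The ionic strength, roughly 50 mM, gives a screening length of about 1.4 nm, leaving useful repulsion on the scale of the pores while keeping the duplex paired. That repulsion also discourages adsorption. Some leakage is plausible, but wholesale loss is unlikely.

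The other appreciable loss comes after separation, because the fractions are dilute and short RNA precipitates less efficiently under those conditions. This could dominate with very small loads, but should be modest with microgram quantities, added sodium acetate, about three volumes of ethanol and a carrier such as glycogen or linear acrylamide.

The collected siRNA should therefore amount to most, but not all, of the siRNA injected. A rough planning figure is 60 to 80%, allowing for membrane losses, discarded peak edges and precipitation. Each run should be compared with the 27-nucleotide band in its own third of the digest, since total RNA also includes incompletely cleaved substrate. The 10 kDa membrane and stated buffer are reasonable to order, along with a precipitation carrier.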